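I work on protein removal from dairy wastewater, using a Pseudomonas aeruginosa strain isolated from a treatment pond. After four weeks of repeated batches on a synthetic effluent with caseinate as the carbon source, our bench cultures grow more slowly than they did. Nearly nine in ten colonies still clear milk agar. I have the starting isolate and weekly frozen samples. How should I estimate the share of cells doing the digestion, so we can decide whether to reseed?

Counts like yours can arise because casein is broken down in stages. LasB cuts the protein and produces the halo, then a secreted aminopeptidase trims the fragments. Cells that lose RpoS keep clearing milk but leave the second job to their neighbors. Such cheaters can reach about a quarter of a population. That knowledge rests on limited work in PAO1, so establish that it applies to your isolate.

1. Prepare M9 agar without ammonium, adding 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as the only nitrogen supply. Your ancestor should grow within 24 hours at 37°C, and an rpoS mutant of it should fail. If they look alike, rely on steps 5 and 6.

2. Patch random colonies from each week onto NAG, onto quarter-strength LB with 4% skim milk for 18 hours, and onto M9 with 0.1% adenosine as the only carbon supply for 48 hours. Carry ancestral, rpoS and lasR controls, and treat trace growth as failure.

3. Provisionally count colonies passing everything as digesters. Total the cheaters by adding those that clear milk but fail NAG to those failing both milk and adenosine. Keep those failing adenosine alone separate, and repeat other combinations.

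4. Look for partial mutants by inoculating doubtful colonies and several apparent digesters into NAG broth at OD600 0.05. Compare them with the ancestor after 18 hours.

5. Sequence rpoS, lasR and psdR in members of every group, including the digesters.

6. Culture those clones on caseinate for 24 hours, both alone and marked at 1:99 with a producer of matching psdR genotype. Calculate ln(final CFU/initial CFU)/time. A cheater's rate is low alone but exceeds its partner's in the mixture.

Base reseeding on the trend in validated digesters, which could be falling while your halo count holds steady.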